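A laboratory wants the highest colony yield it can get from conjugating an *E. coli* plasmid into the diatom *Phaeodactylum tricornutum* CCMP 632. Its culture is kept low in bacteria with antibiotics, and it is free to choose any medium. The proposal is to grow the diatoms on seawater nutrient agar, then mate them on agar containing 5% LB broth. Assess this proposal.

Using LB only during mating is the natural choice, but it sacrifices over half the colonies.

**1. What should change?**
Grow the diatoms for four days on agar containing 5% LB, and keep LB in the mating plates.

**2. What does this achieve?**
In antibiotic-maintained CCMP 632, it more than doubles both the number of cells harvested and the colonies obtained per cell.

**3. Would harvesting more plain plates do as well?**
No. That supplies more cells, but each remains less likely to yield a colony. Supplement the growth plates.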